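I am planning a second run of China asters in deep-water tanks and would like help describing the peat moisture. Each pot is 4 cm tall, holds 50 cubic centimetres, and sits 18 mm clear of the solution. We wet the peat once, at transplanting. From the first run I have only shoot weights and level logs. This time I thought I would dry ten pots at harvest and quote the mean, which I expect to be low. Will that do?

Plan for both dry and very wet pots. Peat can dry while roots are still growing toward the tank. Afterwards, a strand of just three adhering roots can feed it enough solution to exceed 70% water by volume. Whether that strand forms varies between plants, so a harvest mean could miss the early dryness and fit few of your pots.

1. Log the gap and pot height, and arrange a viewing port or mirror. You need to see the roots undisturbed, because raising a lid can make them stick together.
2. At each inspection, label every pot by whether its roots have yet to reach the solution, enter it separately, or form a continuous wet bundle. This is the most important step. Plentiful parallel roots favour bundling but do not prove it.
3. Anticipate drying in the first group, possibly to under 30%, and roughly 70% or more in the last. Leave the middle group open until measured. Capillary rise in millimetres is about 15 divided by channel radius in millimetres, so a wettable channel of 0.5 mm radius lifts water 30 mm and clears your gap. If flow matches losses, suction at the pot top approaches only 0.6 kPa, leaving peat close to saturation.
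4. Grow enough spares to sample each group a few days after transplanting and again once established. Weigh, oven-dry and reweigh them. Percent water equals 100 × grams lost / 50.
5. For both dates, give the proportion and moisture of each group, and say whether roots were acting as wicks.
6. Part a few bundles and check whether those pots become drier than intact ones. This is worthwhile because the expected values come from informal observations of another crop.

Finally, compare shoot weights among groups. Waterlogged peat is short of air, although its influence on growth has not been disentangled from that of compaction.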